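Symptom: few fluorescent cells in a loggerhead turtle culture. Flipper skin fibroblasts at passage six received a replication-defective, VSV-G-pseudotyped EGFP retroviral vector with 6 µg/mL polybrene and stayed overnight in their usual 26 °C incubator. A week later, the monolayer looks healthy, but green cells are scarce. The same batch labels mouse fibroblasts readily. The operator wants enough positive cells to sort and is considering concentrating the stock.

This pattern arises when a vector derived from a mammalian virus has to work at a turtle cell's growth temperature. The mouse cells confirm that the stock is active, but they met it in a warmer incubator. Enzymes such as integrase may need that warmth, although this explanation is untested.

Correct the infection temperature before concentrating anything. At biosafety level 2, take cells at about 40% confluence and add 2 mL per well of a six-well plate, using equal parts filtered supernatant and complete medium with the same polybrene concentration. Incubate at 37 °C in humidified 5% CO₂ for 12–20 hours. Then replace the medium and move the plate back to 26 °C. Read fluorescence around day three and again on days five to seven.

Loggerhead fibroblasts tolerate one warm night, but should not be maintained at 37 °C. Something like a third may turn green. That estimate has little support, so keep a matched plate at 26 °C to check your gain. If warmed cells deteriorate, shorten the exposure or try 30 °C.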